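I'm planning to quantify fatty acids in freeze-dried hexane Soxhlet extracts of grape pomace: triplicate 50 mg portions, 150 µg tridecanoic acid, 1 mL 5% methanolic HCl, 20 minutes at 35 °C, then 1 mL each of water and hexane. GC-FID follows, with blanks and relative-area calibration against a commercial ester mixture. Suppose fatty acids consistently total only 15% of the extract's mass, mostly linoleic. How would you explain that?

I would expect a hexane extract of pomace to be largely seed triglyceride, which is about 95% fatty acid by mass. Skin waxes, triterpenoids and sterols dilute that, but reaching 15% would require them to make up nearly 85% of the extract. That seems unlikely unless the pomace is almost seedless. I would roughly expect 30–45 mg of fatty acids per portion, against the 7.5 mg found.

Does anything run out? At most I have about 0.17 mmol of acyl chains against roughly 25 mmol of methanol and over 1 mmol of acid, so reagent is ample. Long-chain esters partition strongly into hexane, and the internal standard corrects ordinary transfer losses.

The rates are another matter. Free tridecanoic acid dissolves in methanol and esterifies quickly, whereas triglyceride sits in poorly soluble droplets and transesterifies slowly, normally needing an hour or more of strong heating, or overnight under mild conditions. Twenty minutes at 35 °C could easily leave most of it untouched. The standard would then look healthy while the oil went unmeasured, and calibration with ready-made esters would never reveal it. Fixed conditions would also make the shortfall reproducible.

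My explanation is therefore incomplete methylation, with the 15% representing free fatty acids plus a small part of the glycerides. Linoleic acid would dominate either way. I would rerun about 10 mg with toluene as cosolvent, sealed at 80–100 °C for one to two hours, using a triglyceride standard such as tritridecanoin. I would expect a severalfold higher total, and would confirm completion by a yield plateau or disappearance of triglyceride on TLC.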